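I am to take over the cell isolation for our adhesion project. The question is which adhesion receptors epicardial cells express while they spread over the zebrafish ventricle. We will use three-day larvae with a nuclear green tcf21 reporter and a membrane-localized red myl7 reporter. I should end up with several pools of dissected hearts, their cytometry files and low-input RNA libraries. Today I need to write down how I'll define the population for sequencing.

I should image the hearts before defining anything, and keep the green-and-red cells if they prove to be ventricular epicardium.

My reason is that some epicardial cells on the ventricle show a little myocardial signal. That is known for tcf21:NLS-EGFP with myl7:mCherry-CAAX at 96 hours, from sparse, qualitative observation. My fish will be a day younger, so I have to see for myself. If it holds, routinely cleaning out everything red would cost me cells from the very surface we're studying, and I'd probably be sequencing too much outflow tract. I can't treat that as equivalent tissue, given that it apparently survives the loss of tcf21 or wt1a while ventricular epicardium suffers.

First, then, I'll book the confocal and go through intact three-day hearts, writing down whether each region has epicardial cells with red signal and roughly how many.

Second, I'll raise non-fluorescent, green-only and red-only larvae to supply control hearts for the gates. On sorting day I'll narrow down to live singlets and look at red across the whole green population before cutting any of it away.

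Third, I'll fill a separate tube with cardiomyocytes, meaning cells that have red and no green.

Fourth, I'll set my epicardial libraries beside that tube's, looking for high postnb, wt1a and aldh1a2 and low ttn.2 and myh7. The red could be the epicardium's own weak expression, or it could be scraps of neighbouring muscle, which might carry RNA. A reassuring comparison will only exclude a large contribution. I also won't promise better yield or equal purity, since neither has been established for the wider gate.

My written definition will have two branches. If the images show no red in epicardium and double-positive singlets are rare, I'll sequence green-only cells. If they show it on the ventricle, I'll sequence the live green singlets with the double positives included.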